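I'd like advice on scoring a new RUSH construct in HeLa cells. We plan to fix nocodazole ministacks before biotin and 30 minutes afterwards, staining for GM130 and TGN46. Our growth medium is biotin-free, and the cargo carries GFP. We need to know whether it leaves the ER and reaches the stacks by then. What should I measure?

Premature release by stray biotin is the common fear, but your medium has none. Your signal will, though, lump together cargo at different stages, and lumping can disguise one fraction's behaviour, as unresponsive lipid forms disguise the clearance of others in treated Fabry mouse kidney. At 30 minutes, cargo split between the cis face and the trans-Golgi network can seem to sit between them. Labs disagree on this, so check it if you ever make a claim about the exit route.

Your present question is about arrival, and both pools have arrived. No division between them can change that answer. Outline the stacks using both markers, measure the background-subtracted share of cellular GFP inside them, and compare it before and after biotin.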